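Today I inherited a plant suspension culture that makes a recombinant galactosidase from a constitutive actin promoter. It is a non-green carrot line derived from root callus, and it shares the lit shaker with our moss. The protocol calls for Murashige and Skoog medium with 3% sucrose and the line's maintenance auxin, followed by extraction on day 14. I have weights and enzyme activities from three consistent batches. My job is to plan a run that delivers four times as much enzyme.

Does anything in this recipe need changing first? Light, an actin promoter and two weeks in sucrose would worry me in Physcomitrella. When that moss expresses a protein from actin5, even 1% sugar can cost most of the product, so I would grow it on minerals and try auxin for yield.

But these are non-green carrot cells. Sitting under lamps does not let them support themselves by photosynthesis, and the sucrose is their food. Removing it would simply starve them. I'll keep the established medium, including its usual auxin.

That leaves an ordinary scale-up. For each previous batch, I'll multiply activity per gram of fresh cells by the grams harvested per flask, then average the results. Dividing the target activity by that average gives the flask count, which should be about four times the present number. I'll add a couple of spares and keep the flask size, fill volume, inoculum density and shaking speed the same so that aeration stays comparable. I'll expand the seed culture this week and harvest on day 14 as written.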